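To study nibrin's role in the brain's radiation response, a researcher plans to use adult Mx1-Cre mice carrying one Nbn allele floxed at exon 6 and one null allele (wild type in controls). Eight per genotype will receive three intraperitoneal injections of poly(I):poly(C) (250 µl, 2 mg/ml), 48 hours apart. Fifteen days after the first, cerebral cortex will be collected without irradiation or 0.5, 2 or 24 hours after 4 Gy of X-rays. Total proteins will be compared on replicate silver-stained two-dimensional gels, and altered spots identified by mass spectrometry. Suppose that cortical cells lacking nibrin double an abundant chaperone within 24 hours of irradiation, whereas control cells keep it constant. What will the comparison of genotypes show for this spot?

I first need to know whether this cortex will actually lack nibrin. Mx1-Cre is switched on by the interferon that poly(I):poly(C) induces, and the standard injection schedule is suited to liver and blood-forming tissue, where deletion is very efficient. It relies on the target cells receiving a strong interferon signal. Cortex sits behind the blood–brain barrier, and recombination in brain after intraperitoneal induction is poor, roughly a few percent to a tenth of cells. Any incomplete deletion in liver is irrelevant to the tissue being sampled here.

Most cortical cells will therefore keep one working floxed allele, making them effectively heterozygous, and should respond much like controls. If 5–10% of cells lose nibrin and double the chaperone, I get only about a 1.05- to 1.1-fold rise in the homogenate. That is below ordinary spot variation on silver-stained two-dimensional gels. Even a 1.5-fold change would need deletion in about half of the contributing cells, and abundance of the chaperone doesn't help with that dilution.

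I expect the spot to look essentially the same in both genotypes at every time point, including 24 hours. That would be a false negative caused by failure to delete Nbn in most of the cortex. Before running gels, I would measure exon 6 deletion and nibrin protein in cortex, using liver as the positive control. To see the doubling, I would switch to a driver that works in adult brain, such as tamoxifen-inducible Camk2a-CreERT2 for forebrain neurons, confirm loss of the protein, and ideally enrich the targeted cells.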